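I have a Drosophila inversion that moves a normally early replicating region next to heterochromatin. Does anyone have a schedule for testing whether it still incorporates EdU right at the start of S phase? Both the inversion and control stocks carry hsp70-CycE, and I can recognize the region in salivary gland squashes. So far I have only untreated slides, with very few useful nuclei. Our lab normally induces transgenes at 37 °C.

Use 35 °C for this construct, keeping the pulse to 30 minutes. Your normal temperature spreads out the onset of replication, likely through variable recovery of transcription. A delayed region could then look early merely because you scored a nucleus that had a head start. The milder treatment brings nuclei in over about 20 minutes.

Take larvae just short of pupation, when their own endocycles are mostly over. Following the pulse, allow 70–90 minutes at room temperature, remove the glands, soak them in 4 µM EdU in PBS for 7–10 minutes and fix straight away. Compare the genotypes using nuclei with faint general labeling, bright spots in puffs and other loose chromatin, and no signal in compact bands.

The temperature is not a proven optimum, and background may affect timing. Sample both stocks at ten-minute steps across 60–100 minutes, and use the rare early nuclei in untreated larvae to verify that your region behaves the same way naturally. If it turns out to replicate late, follow it in unshocked animals. Induced replication seems to stall midway and is hard to interpret beyond three hours.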